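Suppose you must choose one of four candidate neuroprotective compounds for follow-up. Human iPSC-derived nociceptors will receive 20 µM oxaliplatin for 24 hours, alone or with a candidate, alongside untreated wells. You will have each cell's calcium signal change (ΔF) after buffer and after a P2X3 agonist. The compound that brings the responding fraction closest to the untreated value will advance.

**1. Why could scoring against buffer mean + 3 SD pick the wrong compound?**

This oxaliplatin exposure produces real buffer responses in one nociceptor line, so check for them here. They raise the cutoff, concealing any agonist responses underneath. A candidate that merely quiets them would lower the cutoff and could seem to restore P2X3 function.

**2. How should you score the wells before ranking?**

Choose one ceiling in advance, between untreated buffer noise and clear agonist signals. Where real transients inflate a well's mean + 3 SD, count agonist ΔF above the smaller of the two values. Technically noisy wells keep the higher cutoff. Report the percentage of cells whose buffer ΔF passes the ceiling, and rank again without them.

**3. Does that guarantee the right ranking?**

No. Capping is workable, but it has not been shown to beat other rules, and the number of true responders regained is uncertain. P2X3 responses also fall after this treatment even with the cap. Advance a compound whose benefit holds at several ceilings and without buffer responders.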